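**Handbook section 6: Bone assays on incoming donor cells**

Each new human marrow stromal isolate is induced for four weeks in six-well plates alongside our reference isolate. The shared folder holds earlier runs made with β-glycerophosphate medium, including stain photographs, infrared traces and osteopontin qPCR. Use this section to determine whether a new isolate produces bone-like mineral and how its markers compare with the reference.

Phosphate freed from β-glycerophosphate fluctuates with donor, culture age and medium changes, and osteoblast markers respond to it.

1. Use 3 mM sodium phosphate, pH 7.4, in its place, so that isolates receive equal doses.
2. Rinse layers without phosphate buffer, which would inflate readings, and extract in 1 M hydrochloric acid.
3. Determine calcium and phosphate colorimetrically. Flag molar ratios substantially below bone's 1.63, because infrared traces can hide nonspecific precipitation.
4. Confirm stable phosphate in spent medium, because outcomes differ among laboratories and this may not hold for every isolate.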